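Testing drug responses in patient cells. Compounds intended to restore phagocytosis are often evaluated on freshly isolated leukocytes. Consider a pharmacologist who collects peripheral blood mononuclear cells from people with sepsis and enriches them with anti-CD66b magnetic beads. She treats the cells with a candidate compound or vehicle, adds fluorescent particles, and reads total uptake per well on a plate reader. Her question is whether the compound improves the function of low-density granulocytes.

Most investigators would first confirm that nearly all the cells are CD66b⁺ and then compare wells. Yet in sepsis, two populations can satisfy that test. Granulocytic cells are CD66b-high CD14⁻CD15⁺, whereas monocytic cells are CD66b-low CD14⁺CD15⁻. The beads can recover both, and both can ingest particles, so a drug acting only on monocytes could appear to rescue granulocytes.

CD14 staining is therefore essential. Label each donor's starting and enriched cells with a viability dye and antibodies to CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. Draw a scatter gate wide enough for monocytes, select live singlets, and define positivity with fluorescence-minus-one controls. Read the two proportions from a plot of CD66b against CD14, since CD15 can be an unreliable divider in these patients.

To assign the drug effect to granulocytes, run the assay on sorted CD66b-high CD14⁻ cells, or begin with CD14 depletion and confirm that it worked. Otherwise, present the response as that of a CD66b⁺ fraction of stated composition. Support for this mixture is still limited, and only staining will reveal its extent in a given laboratory.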